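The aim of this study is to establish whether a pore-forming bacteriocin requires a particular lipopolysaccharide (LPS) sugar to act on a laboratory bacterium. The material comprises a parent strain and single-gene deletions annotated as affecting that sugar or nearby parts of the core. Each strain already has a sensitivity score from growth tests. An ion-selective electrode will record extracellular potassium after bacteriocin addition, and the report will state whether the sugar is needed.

Gene classification. Mutants will not be pooled as lacking the sugar. Each gene will first be designated a backbone transferase, branch modifier or precursor supplier. Losing the transferase prevents attachment, whereas losing a supplier may leave some receptor. Against roughly a million LPS molecules per cell, even a small remainder could greatly exceed a low dose.

Control selection. Negative controls will come from transferases acting at or before the sugar, preferably those whose deletion gives resistance in both assays. Supply and branch mutants will be regarded as possible responders. The choice can reverse the conclusion: with colicin N, ΔgalU gives nearly normal efflux, while ΔwaaG and ΔwaaF give none. That pattern is known for one colicin in E. coli K-12 at low dose, so leakiness will be checked here and not presumed.

Validation. Every strain will be piloted by efflux at the final dose and duration. Growth scores will not qualify a control, because partly resistant strains may release potassium freely and sensitive strains may release it slowly. The amount added, in moles, will be molecules per cell multiplied by cell number and divided by Avogadro's number.

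Recording. About five billion washed, mid-log cells will be held in 6 ml at 37°C, avoiding high salt, which can prevent binding. They will reaccumulate potassium for about five minutes. Bacteriocin will be added one minute after the baseline stabilises, and readings taken every five seconds.

Calculation. Each trace will be zeroed at addition. Relative response will equal the mutant's treated minus untreated initial slope, divided by the same difference for the parent. Classification will require at least three independent runs, and non-responders must match their untreated controls.

Interpretation. A response in a supposedly receptor-free strain will trigger comparison with the matching transferase deletion and LPS analysis before the sugar is declared dispensable. Flat traces will not be taken as evidence of normal growth.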